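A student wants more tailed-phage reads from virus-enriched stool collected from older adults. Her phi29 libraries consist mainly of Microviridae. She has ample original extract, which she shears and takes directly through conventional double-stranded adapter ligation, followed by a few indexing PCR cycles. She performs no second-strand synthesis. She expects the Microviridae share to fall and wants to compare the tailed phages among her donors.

**1. Is her expectation sound?**

Yes. Microviridae particles contain single-stranded DNA, which is a poor substrate for conventional double-stranded adapter ligation. Tailed phages contain double-stranded DNA and enter the library readily. Indexing primers recognize adapters already attached, so they do not rescue untagged genomes. She should expect a much smaller Microviridae share and continue as planned.

**2. When would dropping phi29 and omitting second-strand synthesis fail to lower that share?**

It can fail when enriched stool extract undergoes reverse transcription with a tagged random primer and goes straight into PCR. Microviridae may then remain just as dominant. A plausible explanation is that reverse transcriptase copies their DNA and carried-over random primer provides the second tag. The mechanism is unproven and findings are mixed across laboratories, so users of that workflow should test it on split extracts. Her preparation contains no reverse transcriptase or tagged random primer, and that route is unavailable.

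**3. How should she analyze and report the data?**

She should first trim adapters, filter poor reads, and assemble each sample. Next, she should map both old and new libraries to her assemblies combined with a gut virus catalog. She should tabulate reads by family and genome type, then confirm the expected drop within each donor, since differences between people can obscure a preparation effect. Repeating the table without Microviridae and Caudoviricetes will reveal changes among minor groups.

For her main question, she should use the new libraries, divide each tailed phage's read count by its genome length, and express that value as a fraction of the sum for all tailed phages. She can then compare donors and report a profile of double-stranded DNA phages. If she later wants true Microviridae abundance, she can measure her assembled types by quantitative PCR on unamplified extract.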